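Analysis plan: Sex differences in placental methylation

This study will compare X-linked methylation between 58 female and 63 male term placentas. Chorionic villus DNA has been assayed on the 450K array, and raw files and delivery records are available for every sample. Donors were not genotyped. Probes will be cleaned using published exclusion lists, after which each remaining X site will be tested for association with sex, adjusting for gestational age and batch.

Before filtering, we will match every candidate list to the manifest and tally unique probes per chromosome. X losses will not be projected from array-wide percentages, because polymorphism lists differ in sex-chromosome coverage. In particular, Chen 2013 includes X and Y in its cross-reactive list but neither in its polymorphic list, which would leave variant-affected probes in our tests.

We will adopt a recent variant annotation with confirmed X entries, anticipating approximately 150–180 X exclusions at minor allele frequency above 1%. Its version, threshold and actual removals will be reported.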